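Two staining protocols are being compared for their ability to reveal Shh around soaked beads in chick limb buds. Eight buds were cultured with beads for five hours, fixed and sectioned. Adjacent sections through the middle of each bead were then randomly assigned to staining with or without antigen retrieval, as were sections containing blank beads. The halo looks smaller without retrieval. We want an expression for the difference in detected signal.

Start with what makes a pixel bright. After blank subtraction, and within the detector's linear range, intensity at distance d is I(d) = kC(d), where k is detection efficiency and C is the protein present at fixation. C depends on the tissue and on everything the bead released beforehand.

When beads sit in differently treated living tissues, one group's beads may run down faster. Their histories then differ, and interpreting C requires bead measurements and earlier time points.

These sections, however, were assigned after fixation, and each pair shares one bead in one bud. Whatever that bead lost, it lost for both. C is therefore essentially common to the pair and cancels:

I₁(d)/I₂(d) = k₁/k₂.

The usual endpoint analysis follows. Mask the bead, measure 10 µm rings, subtract each protocol's own blank, and calculate the area A under each profile over the same distances. Take log(A₁/A₂) for each bud, find the mean and its confidence interval, and back-transform. The result estimates the fold difference in detected signal due to the protocol.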